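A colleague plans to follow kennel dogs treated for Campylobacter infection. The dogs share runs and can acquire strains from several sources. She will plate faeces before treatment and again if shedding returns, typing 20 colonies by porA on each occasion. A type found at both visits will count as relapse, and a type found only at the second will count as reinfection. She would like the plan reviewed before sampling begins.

The weak point is treating absence from the first 20 colonies as absence from the dog. In mixed chicken samples, that many picks often miss abundant Campylobacter types, including ones growing on the plate. I am inclined to blame unequal growth efficiency on agar. Should canine samples behave similarly, a type present all along could be scored as reinfection.

Freeze faeces at both visits, especially before treatment, and deep-sequence the porA short variable region directly from them. Filter out artefacts and compare visits at equal depth. After saving isolates, harvest and sequence each whole plate to see which types grew.

Check picks against both profiles in about five samples. Chance alone misses a type at frequency p with probability (1 − p)^20, roughly 1% at a frequency of 20%. More frequent misses disqualify picks as a record of carriage.

I recommend proceeding with the sequence profiles as the basis for classification, treating types already present as compatible with relapse and newly detected types as evidence favouring reinfection.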